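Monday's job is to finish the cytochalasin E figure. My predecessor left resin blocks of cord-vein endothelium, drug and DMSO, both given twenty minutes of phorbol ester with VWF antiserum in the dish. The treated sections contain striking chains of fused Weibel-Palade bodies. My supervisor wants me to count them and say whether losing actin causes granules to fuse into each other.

These blocks cannot answer that, because every treated cell also had its cargo tethered by antiserum. That combination produces chains, probably by holding up clathrin-mediated retrieval. Cytochalasin by itself leaves long-lived but separate fusion sites, so I cannot argue from persistence either. I'll repeat both treatments with and without antiserum, gold-label external VWF on fixed, unpermeabilised cells, and count the proportion of fused granules with contacts through serial sections. If the excess vanishes without antiserum, my legend will attribute it to obstructed release. If it remains, this artefact does not explain it.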